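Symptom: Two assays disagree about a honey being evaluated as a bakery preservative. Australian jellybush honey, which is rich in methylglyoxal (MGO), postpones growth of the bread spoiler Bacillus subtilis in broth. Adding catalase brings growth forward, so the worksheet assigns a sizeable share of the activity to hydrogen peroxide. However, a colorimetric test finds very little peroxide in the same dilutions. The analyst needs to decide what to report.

Likely cause: Catalase can weaken MGO's own inhibition, and the worksheet counts that as peroxide. The mechanism is unproven and the size must be measured locally.

Test: Dilute the honey and an artificial honey of equal MGO content identically, each with and without catalase. If the content is unknown, bracket it with 200, 600 and 1,500 mg/kg. Retain untreated, catalase-only and sugar-only wells.

Follow growth for 24 hours, since final density misses a longer lag and short runs mistake it for complete inhibition. Each delay, D, is the time to 10% of the untreated maximum blank-corrected OD, minus that time in broth with the same catalase treatment. List wells that never cross as over 24 hours, without subtracting them.

Remedy: Calculate P = D(honey) − D(honey + catalase) and R = D(MGO) − D(MGO + catalase) at each dose. If P is no greater than R within replicate error, report no demonstrated peroxide contribution. Otherwise, give roughly (P − R)/D(honey) to P/D(honey). This range is unvalidated, so include the colorimetric result. If R is negligible, keep the worksheet's subtraction and check the peroxide test for interference.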